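A clinical microbiologist would naturally assume that a test for staphylococci suits any staphylococcus. A wide enough clearing around a norfloxacin disc is taken to mean that a related drug will work. Yet resistant *Staphylococcus pettenkoferi* can pass, probably because its clearings are normally so large that shrunken ones still qualify.

Gene delivery has a similar trap. Vectors wrapped in the envelope protein BaEV barely enter human cells that have only the poorer of its two receptors. A dose calibrated on ordinary cells, which offer the better one, promises far too much. Each yardstick treats a peculiarity of its original subjects as universal.

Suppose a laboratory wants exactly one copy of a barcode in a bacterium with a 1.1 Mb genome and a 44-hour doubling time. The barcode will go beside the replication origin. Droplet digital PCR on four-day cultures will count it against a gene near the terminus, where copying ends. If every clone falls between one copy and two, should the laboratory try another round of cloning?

Expecting a whole number means assuming that few chromosomes are caught midway through copying, an estimate made with other species' speeds. Like the cutoff and the dose, it will describe its source better than its new subject. This bacterium probably copies its DNA slowly, so the barcode exists twice for hours before the reference does. Perfectly good clones would look mixed, and recloning would reproduce the puzzle.

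Nearly two days per division does not remove the bias: one copy can read 1.3–1.7, and even week-old cultures can read high. The next step is to change the reference. Choose a single-copy gene within 10,000 bases of the barcode, absent from the delivery vector and outside the flanking sequences used for insertion. Then test unmodified bacteria at the same growth stage. A barcode/neighbor ratio near 1, with the neighbor similarly elevated over the terminus in both strains, would support one copy.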